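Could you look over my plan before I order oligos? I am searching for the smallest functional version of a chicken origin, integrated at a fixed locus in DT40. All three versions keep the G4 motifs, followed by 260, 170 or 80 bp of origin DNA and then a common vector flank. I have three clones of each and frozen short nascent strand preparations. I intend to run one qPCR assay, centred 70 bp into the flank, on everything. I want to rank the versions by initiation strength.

Order three pairs, so that you can read each version equally far from its motifs. Your single assay would sit 330, 240 and 150 bp from the last G4, which favours the shortest version. Each amplicon samples one point on a peak of nascent DNA, and long strands do not guarantee a flat top. Moving less than 200 bp can alter the reading about twofold, enough to make a weakened origin look intact.

First, mark the 3′ end of the last required G4 as zero on each map, counting downstream along the G-rich strand. Pick one distance, D, to the amplicon midpoint. I would use 330 bp, provided that all the products are specific to the insert. That is a workable choice, with no claim to being optimal.

Next, subtract the retained length, L, from D to find how far into the flank each midpoint belongs.

| Retained length, L | Midpoint in flank, D − L |
|---|---|
| 260 bp | 70 bp |
| 170 bp | 160 bp |
| 80 bp | 250 bp |

Keep the resulting distances within about 20 bp of each other.

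Then deal with primer efficiency by calibrating each pair on genomic DNA from the line being tested. Report enrichment relative to a strong endogenous origin in the same preparation, adjusted for copy number, and include a background amplicon about 5 kb away.

Finally, run all three pairs on all versions, using at least two independent clones of each, and plot enrichment against distance from the G4. This also shows how much position matters at your locus, which is worth knowing because the twofold estimate rests on little evidence.

If the curves coincide, the versions are probably equally strong. Rank them only if they differ consistently at several matched distances. A displaced or wider curve may mean that initiation has moved or spread, and one amplicon cannot then give a ranking. Replication timing can help, although promoter changes can alter timing while largely sparing nascent strand signal.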